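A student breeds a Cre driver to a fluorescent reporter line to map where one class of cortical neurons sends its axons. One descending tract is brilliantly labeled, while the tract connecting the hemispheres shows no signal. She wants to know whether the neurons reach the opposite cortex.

1. Does the brilliant tract prove that she could see a second pathway?

It does not. A reporter can reveal massed axons while leaving fine, scattered ones undetectable.

2. What experiment should precede any claim of absence?

She should deliver a strongly expressing Cre-dependent virus of another color to one hemisphere, trying several areas and including large injections. Strong expression exposes fine axons, and one-sided labeling identifies their origin.

3. Where should she look?

She should examine serial sections of both the tract and the opposite cortex, because terminal branches may be the only visible evidence.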